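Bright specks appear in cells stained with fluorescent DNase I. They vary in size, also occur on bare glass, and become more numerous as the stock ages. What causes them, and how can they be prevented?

The specks are almost certainly aggregates of the labeled DNase I. Their presence on bare glass points to the reagent, and the protein clumps increasingly with storage and repeated freezing and thawing.

Spin the stock at 15,000 g or more for 10 to 15 minutes at 4°C and pipette from the top. Dilute it just before use in filtered buffer with 1% BSA, avoid vortexing, and never let the coverslips dry. Comparing spun and unspun probe on blank coverslips will confirm the fix.

If specks persist or the staining becomes weak, replace the stock. Store the new one in single-use aliquots at -20°C in the dark, with glycerol if the supplier recommends it. Spinning removes some probe, so stain samples you intend to compare from the same mix.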